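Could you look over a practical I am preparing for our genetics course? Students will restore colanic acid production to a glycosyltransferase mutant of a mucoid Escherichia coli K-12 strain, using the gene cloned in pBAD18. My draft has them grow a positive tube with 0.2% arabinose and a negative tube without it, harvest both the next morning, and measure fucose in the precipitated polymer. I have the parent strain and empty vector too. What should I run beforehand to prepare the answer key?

Your negative tube contains a multicopy plasmid with a promoter that can leak, so it may show the best rescue in the class. Meanwhile, an excess of glycosyltransferase in the positive tube could reduce polymer to the mutant level. Evidence for this reversal is limited and may not extend to your enzyme, so test it before labeling either tube.

1. Transform both parent and mutant with the construct and, separately, with empty vector. The parent carrying the gene will reveal any harm from overexpression.
2. Raise all four starters without arabinose. Use a glycerol assay medium without glucose, which would repress background expression.
3. Set up replicate cultures of each strain with no arabinose and with 0.2%. If space permits, try 0.0002%, 0.002% and 0.02% too, although cells may respond unevenly to these lower doses.
4. Take growth curves and collect each culture at the same phase, then express fucose per unit of cell density. Induced cultures could lag by hours, which normalizing a next-morning harvest would not fix.
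5. Work out 100 × (C − M)/(W − M) separately for each dose, including zero. This is percent rescue, where C is the gene-bearing mutant, M the vector-only mutant and W the vector-only parent.
6. Begin with the uninduced tubes. If they reliably recover, the key should call that complementation, whatever happens with arabinose.
7. Compare the gene-bearing parent with the vector-only parent. Wherever induction reduces its polymer or growth, a failed rescue cannot be interpreted. If it is unaffected and rescue is incomplete, use more arabinose.

Give the class the lowest dose, possibly zero, that brings production near the parent's with normal growth. Use the vector-only mutant as the negative control. Should no dose work, try a single copy with the native promoter. If students will also score colony appearance, establish the dose for that separately.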